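In coarse-grained simulations of monoamine transporters using Martini 2.2 with the ElNeDyn elastic network, a core-facing tyrosine swings out into the membrane, and cholesterol binding at a crystallographic site changes considerably. Running with the network alone and trusting the occupancy (the fraction of time a site holds cholesterol) therefore misses a dependence on how one side chain is treated. The direction and exact size of the change aren't established.

A possible explanation is that the network, which connects only backbone beads (particles representing groups of atoms), permits an artificial flip. Alternatively, the exposed orientation could be a real state that a restraint suppresses.

To model the core-facing state in these proteins, restrain this tyrosine (Y274 in the human dopamine transporter) inward throughout equilibration and production. The site is then occupied roughly half the time or more at 20% cholesterol. Experiments support the site itself, but the accuracy of these occupancies isn't established.

Whether other residues, protein families, lipids or models such as Martini 3 are affected isn't established, so check before restraining anything there. An existing trajectory is enough to start.

1. For each bulky residue in or beside a binding groove, especially aromatics, choose a core backbone bead that it initially points toward. Plot the distance from its outermost bead to that bead over the whole run. Compare it with the same distance in the atomistic structure mapped to beads. Backbone deviation alone does not measure side-chain orientation.

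2. If every residue keeps its atomistic orientation, use the network alone and report the occupancy, even if it is low.

3. If a residue flips, compute occupancy separately for inward and flipped frames. If both are well sampled and agree, keep the run.

4. If they differ, or either is too scarce to judge, consult experimental structures or atomistic simulations started from them. A homology model is weaker evidence. If the residue also turns outward there, leave it free. If it stays inward, rerun from that orientation with a restraint. If the evidence is inconclusive, run both ways.

The first restraint to try is an internal distance restraint, V = ½k(x − x₀)², which lets the protein tilt and diffuse. Take x₀ from the mapped structure and start with k ≈ RT/σ², where σ is the atomistic standard deviation of that distance. At 310 K, σ = 0.05 nm gives about 1000 kJ/mol/nm². Tune k to reproduce the orientation, never a desired occupancy, and treat equivalent residues consistently across proteins you compare.

Whenever you add a restraint, confirm that the residue stays inward, and report occupancy both with and without it.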